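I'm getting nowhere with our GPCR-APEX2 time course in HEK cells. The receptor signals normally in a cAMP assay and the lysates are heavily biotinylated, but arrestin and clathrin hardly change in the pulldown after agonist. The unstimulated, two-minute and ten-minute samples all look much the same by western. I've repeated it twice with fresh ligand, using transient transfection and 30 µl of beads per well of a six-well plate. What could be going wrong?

My best bet is receptor overexpression. Transient transfection swamps endogenous arrestin and leaves receptor labelling from the ER and Golgi, while cAMP needs very few surface receptors.

- Image receptor and biotin before and after agonist. If they are mostly intracellular or don't move, use five to ten times less DNA, or make a low-expressing stable line.
- The beads may be saturated, flattening differences. Blot the flow-through with streptavidin, and try a quarter of the lysate.
- Labelling may be running on. Give peroxide for 30 to 60 seconds, then quench with fresh, ice-cold ascorbate, Trolox and azide.

If those check out, test arrestin recruitment by BRET against receptor lacking APEX2. The tag may obstruct binding, which a longer linker can fix, or your receptor may naturally recruit weakly.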